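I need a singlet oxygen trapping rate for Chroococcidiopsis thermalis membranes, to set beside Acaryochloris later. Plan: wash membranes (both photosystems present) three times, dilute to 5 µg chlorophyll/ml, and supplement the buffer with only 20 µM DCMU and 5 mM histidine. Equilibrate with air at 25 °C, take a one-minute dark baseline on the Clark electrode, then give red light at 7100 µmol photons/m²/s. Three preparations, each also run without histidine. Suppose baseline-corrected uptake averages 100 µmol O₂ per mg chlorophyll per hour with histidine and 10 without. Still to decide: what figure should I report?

I start with what the subtraction means. The dark baseline removes electrode drift and dark consumption, while the run without histidine estimates light-driven uptake by everything else. What remains should be oxygen consumed as histidine reacts with singlet oxygen.

Could Photosystem I be reducing oxygen to superoxide instead? Sustained reduction needs a supply of electrons. DCMU blocks those from Photosystem II, three washes remove most soluble donors, and no ascorbate or mediator is added. Histidine is a poor donor to oxidised P700. Any residual activity should therefore appear in both runs, where the control limits it to about 10 units. Histidine would have to stimulate it severalfold to change the interpretation, and I see no good reason for that.

I also check whether anything runs out. At 5 µg chlorophyll/ml, a rate of 100 corresponds to about 8 µM oxygen per minute, against roughly 250 µM dissolved oxygen and 5 mM histidine. That is measurable and leaves ample reserves for a few minutes. The intense light could cause bleaching or thermal drift, but the control shares the heating, and using the initial linear slope limits the effect of damage.

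I would report 90 µmol O₂ per mg chlorophyll per hour as the histidine-dependent singlet oxygen trapping rate, with the spread of the three paired differences and the underlying values of 100 and 10. I would label it as a whole-membrane rate with DCMU at the stated illumination, since histidine captures only part of the singlet oxygen and does not identify its source. For Acaryochloris, I would keep the conditions the same and account for how differently its chlorophyll d absorbs the lamp's light.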